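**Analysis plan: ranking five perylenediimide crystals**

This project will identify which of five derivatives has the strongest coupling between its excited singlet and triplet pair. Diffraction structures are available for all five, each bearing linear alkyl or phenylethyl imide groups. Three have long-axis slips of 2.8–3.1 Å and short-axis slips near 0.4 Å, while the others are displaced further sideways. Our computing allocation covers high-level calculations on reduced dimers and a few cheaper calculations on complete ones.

We will inspect intact dimers for chains overlying the neighbouring core, especially in the first three packings. Contacting chains will be kept through the contact, at least to ethyl, in their crystal geometry. Hydrogen and methyl caps miss these contacts and can shift couplings either way, up to about twofold, despite unchanged excitation energies. Since evidence for ethyl is thin, each affected coupling will be checked against the complete substituent at the cheaper level, and caps lengthened where needed. We will rank only differences clearly exceeding the remaining truncation error.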